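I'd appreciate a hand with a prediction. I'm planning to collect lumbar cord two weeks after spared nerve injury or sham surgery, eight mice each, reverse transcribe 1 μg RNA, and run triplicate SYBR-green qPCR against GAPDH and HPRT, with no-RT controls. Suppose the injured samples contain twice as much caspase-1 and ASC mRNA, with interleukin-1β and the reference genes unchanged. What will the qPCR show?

With efficient primers, product doubles each cycle, so twice the starting template reaches threshold one cycle sooner. Could animal variation hide such a small shift? With a typical spread of roughly 0.3–0.5 cycles in normalized Ct, eight mice per group should resolve it comfortably, and your stable reference genes won't distort the comparison. The no-RT controls should be blank or amplify much later.

Expect caspase-1 and ASC to cross threshold about one cycle earlier in injured cord, giving a ΔΔCt near −1 and about twofold expression relative to sham. GAPDH and HPRT Ct values will match between groups, and interleukin-1β will sit near onefold.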